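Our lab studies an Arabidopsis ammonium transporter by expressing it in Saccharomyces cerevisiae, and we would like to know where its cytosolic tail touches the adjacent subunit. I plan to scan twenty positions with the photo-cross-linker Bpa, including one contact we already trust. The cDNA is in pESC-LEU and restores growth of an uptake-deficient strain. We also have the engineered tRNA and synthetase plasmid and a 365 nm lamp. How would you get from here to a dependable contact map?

Begin with the marker region, because a change made there now will pass into all twenty mutants. pESC-LEU contains the leucine tRNA gene tRNA3-Leu, which is reported to cut Bpa incorporation greatly. If you mutate your present clone, real tail contacts may look negative. The extra tRNA might misread amber codons or hinder the engineered tRNA, but the mechanism is unknown.

1. Find the gene in the sequence itself, since your map may omit it. It starts 463 nucleotides upstream of the LEU2 start codon. Do the same check on any other LEU2 vector you consider.

2. Make sure HpaI and SfoI cut nowhere outside that gene, including in your cDNA. Digest with both, purify the backbone, and religate the blunt ends. If there are extra sites, delete the gene by inverse PCR and leave the LEU2 promoter intact.

3. Sequence across the join and check that transformants grow without leucine.

4. Keep a promoter that works in yeast, since the plant's own may not. Add a C-terminal triple FLAG tag with a non-amber stop, and confirm that the tagged transporter still functions.

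5. Make a few single amber mutants, including your trusted contact, and retain the parent as a control.

6. Blot cells grown with and without 0.5 mM Bpa. Plenty of full-length protein without Bpa indicates readthrough, which could rescue your strain while giving no cross-links.

7. Deliver about 54 kJ per square meter from your lamp over 15 minutes on ice. Finish the panel once the trusted contact shows a shift requiring both Bpa and light. Even then, remember that Bpa reaches only about 3 angstroms when you read negatives.

Support for the interference is qualitative and comes from this one vector, so I cannot promise a particular gain. You can measure it by running the same amber mutant on the original and repaired backbones.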